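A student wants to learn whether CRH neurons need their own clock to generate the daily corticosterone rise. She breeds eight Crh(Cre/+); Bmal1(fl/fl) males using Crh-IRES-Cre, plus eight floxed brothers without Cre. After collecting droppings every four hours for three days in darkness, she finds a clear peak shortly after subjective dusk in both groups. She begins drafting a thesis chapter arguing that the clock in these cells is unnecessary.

**Question 1. Why is her argument premature?**

She has assumed that the genotype guarantees deletion. At one copy, this driver leaves BMAL1 protein in paraventricular CRH neurons, so an ordinary rhythm is expected even if their clock matters.

**Question 2. Which mice should she produce?**

She should intercross Crh(Cre/+); Bmal1(fl/fl) animals and identify the Crh(Cre/Cre) quarter by the presence of the knock-in allele and absence of wild-type Crh. She also needs Crh(Cre/Cre); Bmal1(+/+) controls. These test for insertion effects directly, whereas staying heterozygous sacrifices the deletion. They must be normal for the design to stand.

**Question 3. How will she know that it worked?**

Because the evidence is sparse and labs disagree, she must stain for CRH and BMAL1 at both Cre doses, a day after intraventricular colchicine. BMAL1 should disappear from CRH neurons while persisting nearby and in the suprachiasmatic nucleus. She can then repeat her collections, looking for about half the usual amplitude and irregular peak timing in individual knockouts.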